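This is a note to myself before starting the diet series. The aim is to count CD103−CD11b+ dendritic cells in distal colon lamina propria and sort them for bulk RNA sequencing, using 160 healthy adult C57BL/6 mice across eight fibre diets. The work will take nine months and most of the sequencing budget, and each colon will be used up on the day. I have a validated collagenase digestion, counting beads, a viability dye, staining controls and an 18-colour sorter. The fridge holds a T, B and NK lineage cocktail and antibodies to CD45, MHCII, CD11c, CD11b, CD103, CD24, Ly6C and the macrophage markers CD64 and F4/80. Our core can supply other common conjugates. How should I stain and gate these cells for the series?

Your digest will release these dendritic cells alongside a much larger population of macrophages, many of which are also MHCII+, CD11c+, CD11b+ and CD103−. The usual answer is to remove them with CD64 and F4/80, so the question is what would remain in your collection tube.

Lymphocytes and dead cells are covered by the cocktail and dye. Eosinophils carry CD11b and CD24, but high side scatter and little MHCII should remove them. Fresh monocytes go with Ly6C, and mature macrophages are clearly CD64+. The difficulty lies between those last two stages. From what I know of the gut, monocytes continually enter, gain MHCII and lose Ly6C, and the dim edge of their CD64 staining can overlap your cells. Meanwhile, some genuine CD11b+ dendritic cells express F4/80 or a little CD64. A strict gate therefore loses real cells, while a generous one admits macrophage relatives.

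Could CD24 settle it? It helps, but its expression varies within this particular subset, so requiring it could select only part of the population. Healthy mice should have less overlap than inflamed ones, yet fibre may alter monocyte recruitment and maturation. A shifting contaminant would then look like a diet effect in both counts and bulk RNA, with no tissue left to check.

You need a positive marker of the dendritic lineage, and I would get CD26 from the core. That choice rests on its known expression on conventional dendritic cells, with little on macrophages. Gate live CD45+ singlets, exclude lineage-positive, Ly6C-high and high-side-scatter cells, and take MHCII-high CD11c+ events. Plot CD26 against CD64, keep the CD26-high, CD64-negative-to-low cluster, and then select CD103−CD11b+ cells for bead counting and sorting. Record CD24 and F4/80 without using them as hard cutoffs.

I am fairly confident in this gate, though your digestion was not necessarily validated for CD26. Before fixing it for nine months, sort a few spare colons and confirm that CD26 separates cleanly and that the cells are rich in Zbtb46 and Flt3 and poor in Mafb and Mertk compared with macrophages.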